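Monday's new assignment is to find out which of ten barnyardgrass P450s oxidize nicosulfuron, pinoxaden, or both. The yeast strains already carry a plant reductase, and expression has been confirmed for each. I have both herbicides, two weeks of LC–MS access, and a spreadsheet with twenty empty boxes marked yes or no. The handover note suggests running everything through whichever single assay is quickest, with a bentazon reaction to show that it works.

An active P450 can look dead in either cells or microsomes, depending on the herbicide. Nicosulfuron products may show up only in microsomes, and pinoxaden products only in cultures. One assay could therefore give me a whole column of false noes while the bentazon reaction looked perfect.

I'll begin with microsomes, using 250 µg of protein and 200 µM herbicide in 100 µL of 50 mM Tris-HCl, pH 7.5. After adding NADPH to 1 mM, I'll allow 20 to 120 minutes at 28 °C, stop with acidified acetonitrile, spin, and run LC–MS straight away. Product must depend on NADPH, exceed the empty vector, and have the right accurate mass and fragments.

Each column needs its own positive control in every format I use. Maize CYP81A9 covers nicosulfuron, and I must find a known pinoxaden oxidizer.

Since pinoxaden is unvalidated in our microsomes, every strain negative on it then gets 24 hours of whole-cell feeding, however good its expression. I'll compare those supernatants with empty-vector medium, watching for small peaks. Any blank lacking a working control gets a question mark.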